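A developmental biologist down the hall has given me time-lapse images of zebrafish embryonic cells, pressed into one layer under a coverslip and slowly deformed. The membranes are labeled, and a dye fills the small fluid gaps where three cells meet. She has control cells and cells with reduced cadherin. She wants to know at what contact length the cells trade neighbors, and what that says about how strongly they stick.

What would I expect without any sticking? The easy baseline is a contact that dwindles until the gaps meet, with any leftover length credited to cadherin. But even non-adhesive emulsion droplets, sheared slowly, can lose a contact suddenly while its flat portion is about one gap wide. A finite final length therefore can't establish adhesion.

I need whole trajectories. For many exchanges in each condition, I'll measure straight membrane length, gap width and the distance between gap centers, then define the threshold where slow shrinkage turns into rapid collapse, if it does. Dividing flat length by gap width will let me compare conditions, with one as my opening guess.

That guess comes from a single kind of emulsion, and cells pull actively on their contacts, so it may not transfer. I'll ask for shorter frame intervals and a second deformation rate. A real onset should stay put under faster imaging, whereas the last visible length may fall.

I'll also measure cell area fraction at the midplane of every movie. If reducing cadherin changes the packing, that alone could shift the threshold.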